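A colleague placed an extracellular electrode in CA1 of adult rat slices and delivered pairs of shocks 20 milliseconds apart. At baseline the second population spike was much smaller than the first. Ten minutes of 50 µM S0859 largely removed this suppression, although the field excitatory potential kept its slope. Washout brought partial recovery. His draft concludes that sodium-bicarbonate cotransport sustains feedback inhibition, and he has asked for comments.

Suppression at 20 milliseconds depends largely on GABA-A receptors, whose responses 50 µM S0859 can abolish while sparing glutamatergic transmission. That would produce his whole pattern, and washout cannot exclude it.

Potency in slices is unestablished, so he should record whole-cell isoguvacine responses at several voltages in tetrodotoxin, with chloride and pH controlled, and compare conductance loss with vehicle rundown. The transporter claim needs an independent manipulation, such as knockdown, that preserves this conductance and reproduces the effect. Meanwhile, the draft should say that receptor inhibition and transporter inhibition remain undistinguished.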